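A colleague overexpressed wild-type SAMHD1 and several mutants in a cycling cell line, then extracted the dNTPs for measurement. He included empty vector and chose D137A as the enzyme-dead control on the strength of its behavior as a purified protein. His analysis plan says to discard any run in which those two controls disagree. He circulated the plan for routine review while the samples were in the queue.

The exclusion rule could throw away sound experiments. It assumes that inactivity after purification guarantees inactivity in cells. D137A, however, is a regulatory mutant with its catalytic residues intact, and under overexpression it can land between empty vector and wild type. Keeping only the runs where it matches empty vector would select against a real effect.

The essential revision is to repeat the transfections with a catalytic-site mutant, such as D207N, expressed at the same level as the other proteins. That construct should serve as the null, while D137A becomes a test sample.

For every dNTP, he should report R = (empty vector − mutant) / (empty vector − wild type), with uncertainty from independent transfections. An R near zero for D207N, together with a value clearly between zero and one for D137A, would support partial depletion. It would not measure relative catalytic speed.

Because the evidence is thin and inconsistent across laboratories, he should establish the ordering in his own line and confirm it with another dNTP assay.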